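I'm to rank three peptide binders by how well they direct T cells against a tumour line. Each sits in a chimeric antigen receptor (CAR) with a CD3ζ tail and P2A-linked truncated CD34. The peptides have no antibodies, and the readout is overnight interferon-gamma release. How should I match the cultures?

The handy measure only shows that something is present, and presence overstates success when function needs more. Bacteria with ruinous edits in essential genes still turn up in early sequencing, probably living on spare enzyme capacity. They linger longer for some genes, which distorts rankings.

My error could be uneven too. CD34 can stain well while one construct's CAR is nearly absent, though nobody knows why or how often. Matching on CD34 would overcount armed cells, and I might discard a good peptide.

So an anti-CD3ζ western comes first, around day five, on five million cells per culture, with untransduced controls. I'm looking for a band above endogenous CD3ζ at 16 kDa. If it's faint, I'll sequence that plasmid and retest without the marker. Only if CAR signals are comparable, corrected for loading and CD34-positive fraction, will I match on CD34.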